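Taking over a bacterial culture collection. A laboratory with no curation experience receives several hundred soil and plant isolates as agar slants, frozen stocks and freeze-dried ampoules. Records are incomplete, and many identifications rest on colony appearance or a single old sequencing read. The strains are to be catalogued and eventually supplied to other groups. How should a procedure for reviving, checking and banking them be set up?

Set up a seed lot system in which every strain passes through quarantine, revival, purity checking and identification before it is banked. Pilot it on about 20 replaceable strains, then work in batches of 20 to 30.

Start with an inventory. Assign permanent accession numbers, photograph labels, and record source, country, date, permits and storage position. Rescue slants and irreplaceable strains first. Handle unknowns at biosafety level 2, since soil and plant collections can include opportunistic pathogens.

Revive on the recorded medium, or use R2A or tenth-strength tryptic soy agar at 25 to 28 °C, with yeast mannitol agar for rhizobia. Scrape frozen stocks without thawing them. Open ampoules in a safety cabinet and rehydrate in about 0.5 mL of broth for 30 minutes. Flood dried slants with broth, and allow three to four weeks before calling anything dead. Keep the originals until their replacements are verified.

Freeze a sweep of the first growth as insurance, then purify through two or three single-colony streaks and check by microscopy. Keep distinct colony types separately, because the most vigorous may be the contaminant. If single colonies of a nodule isolate keep giving two types, hold it as a suspected mixture, since two organisms can stay together through streaking. Try vortexing a colony at maximum speed for five minutes in buffer with sodium deoxycholate, at a concentration both types survive, then dilution-plate and check that each breeds true.

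Sequence nearly full-length 16S rRNA genes in both directions, compare with type strains in EzBioCloud, and check names in LPSN. This usually secures the genus. Use genome sequencing where species matters, with about 95 to 96% average nucleotide identity as the boundary. MALDI-TOF is cheaper for spotting likely duplicates, though it names environmental isolates less reliably.

Bank fresh growth in 15 to 20% glycerol at minus 80 °C, making about five master and ten distribution vials. Keep some masters in an alarmed freezer in another building, or in liquid nitrogen. Test one vial per lot for viability, purity and identity, and make new lots only from masters.

Supply only verified lots, with a data sheet and transfer agreement, after checking ownership, Nagoya obligations, plant health and shipping rules. Deposit the most valuable strains in a public collection.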